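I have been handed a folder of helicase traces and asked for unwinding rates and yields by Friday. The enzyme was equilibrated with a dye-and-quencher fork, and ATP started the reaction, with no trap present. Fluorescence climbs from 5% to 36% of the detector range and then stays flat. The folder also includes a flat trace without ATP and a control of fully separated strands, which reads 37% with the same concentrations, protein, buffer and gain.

My first job is to decide what that plateau means in terms of DNA. If a reaction started with ATP had left much of the fork intact despite free rebinding, I would ask for a matched run with the enzyme incubated in ATP and magnesium and the DNA added last. That change can lift a low endpoint.

Here, though, complete separation reads 37. The fraction unwound is (36 − 5)/(37 − 5), or about 0.97. Essentially all of the substrate has opened, so I have no missing yield to explain and can analyze these data in the ordinary way.

I will normalize every trace between the starting baseline and the separated-strand control. The flat record without ATP tells me that no drift correction is needed. Then I will fit F(t) = A[1 − exp(−k·t)], inspect the residuals and bring in another exponential only if they show structure. My summary will give the nearly complete yield and the apparent rates with their spread, noting the substrate, the ATP start and the multiple-turnover conditions.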